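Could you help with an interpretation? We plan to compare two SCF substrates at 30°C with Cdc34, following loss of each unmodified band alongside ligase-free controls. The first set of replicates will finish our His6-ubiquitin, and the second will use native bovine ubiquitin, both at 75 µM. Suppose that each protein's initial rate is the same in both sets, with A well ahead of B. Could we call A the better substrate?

I paused at the tagged reactant shared by your two substrates. An appendage can hinder a molecule's contact with one partner and leave another alone, creating an apparent preference. His6-ubiquitin can do this, for reasons still unknown: one substrate of a ligase is poorly modified while another looks normal. That could have put B last unfairly.

For that explanation to hold, though, B would have to speed up when the tag is absent. Your second set uses native ubiquitin, and on your supposition neither rate changes. You would have shown, for each candidate in the actual reaction, that the tag isn't producing the gap.

So yes, report that this ligase modifies A faster with Cdc34 under these conditions. Use both sets, and rank by initial ligase-dependent conversion as planned.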